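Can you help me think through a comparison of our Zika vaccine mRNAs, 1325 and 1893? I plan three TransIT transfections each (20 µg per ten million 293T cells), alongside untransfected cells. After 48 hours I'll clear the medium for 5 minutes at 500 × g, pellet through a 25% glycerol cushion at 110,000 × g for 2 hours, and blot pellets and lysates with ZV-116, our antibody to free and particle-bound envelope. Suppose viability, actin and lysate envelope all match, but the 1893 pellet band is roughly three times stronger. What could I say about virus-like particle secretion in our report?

Since ZV-116 recognizes both free and particle-bound envelope, the evidence for particles has to come from the spin, so the thing to check is whether free protein could reach your pellet. Envelope monomers and dimers sediment at roughly 3–6 S. In two hours at 110,000 × g they would move only a few millimetres in medium, and less in 25% glycerol. Virus-like particles sediment roughly twenty times faster, which is why they can be collected beneath the cushion while soluble envelope stays above it. To create a threefold difference, free protein would have to be carried over in amounts exceeding the particle signal, and preferentially in the 1893 samples. With the supernatant removed normally in three transfections each, that isn't a realistic explanation.

Your other measurements support the comparison. Matching viability makes it unlikely that 1893 simply releases more envelope from dying cells, and matching actin indicates comparable cell material. Similar lysate envelope argues against a large difference in delivery or expression, although it reflects what remains in the cells at harvest rather than everything they made. The untransfected samples will establish that the band depends on the mRNA.

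Load the same proportion of each pellet, quantify within the blot's linear range, and give the ratio with its spread across transfections. If the difference holds across them, you can report that 1893 secretes more virus-like particle material, in words such as these: “At 48 hours, 293T cells transfected with mRNA 1893 released approximately threefold more pelletable envelope protein than cells transfected with mRNA 1325, with comparable viability and intracellular envelope, indicating greater secretion of virus-like particles.”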